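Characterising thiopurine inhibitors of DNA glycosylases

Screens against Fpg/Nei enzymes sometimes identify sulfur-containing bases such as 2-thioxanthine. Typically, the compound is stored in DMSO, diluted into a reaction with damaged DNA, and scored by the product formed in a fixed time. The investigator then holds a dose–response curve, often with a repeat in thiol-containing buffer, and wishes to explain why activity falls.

The first task is to identify the active species. Pure 2-thioxanthine does not inhibit Fpg at 400 µM, but its disulfide, which can accumulate in DMSO, acts at a few micromolar and can oxidise zinc-bound cysteines. Stocks should therefore be analysed by LC-MS and compared with fresh, reduced, DMSO-free material.

Thiol rescue is an unreliable test. One equivalent may slow zinc loss by no more than about half, and endpoints conceal even that. Rates should be compared side by side without reductant, with equimolar thiol and with a fivefold excess of TCEP.

To obtain them, compound is added to 5 µM enzyme and 100 µM PAR, a colorimetric zinc indicator, in EDTA-free buffer at pH 7.5. Absorbance at 500 nm is followed for an hour, calibrated against zinc sulfate and fitted to A(1 − exp(−kt)). An amplitude near one zinc per enzyme supports oxidation, provided solvent, enzyme-free and oxygen-analogue controls remain flat.

Non-reducing mass spectrometry distinguishes oxidation from chelation or unfolding. Because few enzymes have been examined, and at high doses, zinc loss should also be checked against activity loss under matched conditions.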